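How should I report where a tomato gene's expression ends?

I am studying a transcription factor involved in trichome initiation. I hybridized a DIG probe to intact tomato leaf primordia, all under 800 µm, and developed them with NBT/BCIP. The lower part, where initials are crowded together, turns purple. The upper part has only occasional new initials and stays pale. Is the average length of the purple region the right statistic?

Those occasional initials in the pale region are what catch my eye. Any expression there would be in lone cells, which NBT/BCIP can fail to show even while a crowded zone stains well. Averaging purple lengths could give you a precise boundary in the wrong place.

Keep your probe and switch to tyramide signal amplification:

1. Following the stringency washes, treat with hydrogen peroxide and block.
2. Incubate in mouse anti-DIG, wash, add goat anti-mouse peroxidase, and wash again.
3. React with Alexa Fluor 488 tyramide, choosing antibody dilutions and timing that give no sense-probe signal.
4. Soak for two days in 1% Calcofluor White in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, w/v).
5. Mount in ClearSee and scan right to the tip on a confocal microscope.

Look for granular clusters inside epidermal cell outlines, and report the distribution of those cells as fractions of primordium length.

The evidence for this problem is narrow and concerns the stomatal gene SPCH, so your two readouts may agree. Processing sibling primordia both ways will tell you.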